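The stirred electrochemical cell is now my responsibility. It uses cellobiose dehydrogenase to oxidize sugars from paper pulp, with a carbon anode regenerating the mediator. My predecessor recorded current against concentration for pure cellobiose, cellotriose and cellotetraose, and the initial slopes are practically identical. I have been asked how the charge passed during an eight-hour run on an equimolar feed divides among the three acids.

Dividing by three would assume that equal responses alone mean equal turnover together. A dehydrogenase can take longer chains first despite matching individual kinetics, and total current would never show me that. With so little evidence on how general this is, I need to test our cell. I will draw aliquots from mixed-feed runs at the working potential and mediator concentration while conversion is incomplete. Calibrated chromatography will give each sugar, each acid and their balance. The oxidized fractions f give selectivity as ln(1 − fA)/ln(1 − fB), and I will apportion charge using the measured acids.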